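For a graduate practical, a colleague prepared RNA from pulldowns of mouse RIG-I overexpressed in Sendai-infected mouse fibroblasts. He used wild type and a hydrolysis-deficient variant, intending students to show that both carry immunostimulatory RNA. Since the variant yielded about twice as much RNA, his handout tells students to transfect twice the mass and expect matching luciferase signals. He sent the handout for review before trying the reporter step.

The handout should not promise matching signals. Students will probably see a clear response to wild-type RNA and almost none to the variant's, even at double the dose.

Doubling compensates only if the variant captured the usual viral RNA plus an equal mass of inert material. But hydrolysis is how RIG-I frees itself from host duplexes. A variant lacking it apparently becomes tied up on ribosomal and other host RNA, at the expense of viral ligands. Loading more cannot restore what was never collected. This expectation comes from human RIG-I overexpressed in 293T cells, and competition has not been shown directly, so he should rehearse the mouse version as follows.

1. He should add pulldowns of an unrelated protein and an RNA-binding mutant, both from infected fibroblasts, so that students can recognize background.
2. He should confirm that the substitution blocks hydrolysis. An ATP-binding mutant can recover normally stimulatory RNA.
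3. He should measure RNA per recovered protein and call the variant-to-wild-type ratio Y. A higher 28S:18S ratio in the pulldown than in the input would suggest ribosome trapping.
4. He should transfect the same mass of each sample, about 250 ng per well on a 24-well plate, beside a wild-type titration. After background subtraction, the equivalent wild-type mass divided by the loaded mass is A.
5. He should compute A × Y. His handout assumes a value of one, whereas a much lower value shows lost stimulatory RNA. A signal indistinguishable from the controls supports only an upper bound.
6. He should measure viral RNA before and after pulldown, since an active variant might induce interferon and curb infection. Mixing the two RNAs will reveal any inhibition of the reporter.

If the rehearsal bears this out, the practical can teach that a bigger RNA yield may contain much less ligand.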